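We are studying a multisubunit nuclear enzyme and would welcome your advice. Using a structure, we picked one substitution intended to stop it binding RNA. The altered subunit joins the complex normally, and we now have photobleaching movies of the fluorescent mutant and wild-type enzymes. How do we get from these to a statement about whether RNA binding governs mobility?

First, purify both complexes and compare how much of their endogenous partners each carries, because losing any slow partner can hasten recovery. Influenza's PB2 cap-pocket mutant F363A, for instance, assembles well but largely loses RNA polymerase II and diffuses about four times faster. F404A preserves that interaction and normal mobility, yet its cap-dependent defect is inconsistent between labs. So, second, confirm in your own construct that direct RNA binding and the activity depending on it are gone. If both checks pass, unchanged recovery suggests that RNA binding is not a major restraint.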